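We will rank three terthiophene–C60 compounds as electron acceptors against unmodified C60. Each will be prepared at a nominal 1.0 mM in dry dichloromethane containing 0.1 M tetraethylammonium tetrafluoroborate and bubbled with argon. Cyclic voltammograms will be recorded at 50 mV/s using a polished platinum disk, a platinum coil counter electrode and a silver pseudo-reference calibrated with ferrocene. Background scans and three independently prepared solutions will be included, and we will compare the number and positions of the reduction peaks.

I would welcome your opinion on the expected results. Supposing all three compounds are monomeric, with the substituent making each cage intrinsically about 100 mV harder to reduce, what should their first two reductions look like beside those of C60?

Successive reductions of a C60 cage in dichloromethane lie roughly 400 mV apart, while a reversible one-electron couple has a forward-to-return peak separation near 60 mV. A 100 mV substituent effect should therefore move both waves measurably without merging them.

Tetraethylammonium is in at least hundredfold excess and could associate with the cages. It has little affinity for neutral fullerenes, but ion pairing can stabilise the anions, especially the dianions. That exchange is far faster than the several seconds spent crossing a wave, and the cation cannot become depleted, so each reduction gives one averaged peak. C60 experiences much the same stabilisation. Cancelling the substituent effect would require roughly fiftyfold stronger pairing with the derivative, whereas differences worth only ten or twenty millivolts are more plausible for such similar cages.

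Solubility is a nearer limit. A 1.0 mM C60 solution requires 0.72 mg/mL, against a solubility of roughly 0.25 mg/mL in dichloromethane, so some will probably remain undissolved. The dissolved few tenths of a millimolar still give clear waves, and reversible half-wave potentials do not depend on concentration. Solids should be removed, and peak heights should not be used to count electrons. Unequal currents also give unequal resistive shifts, roughly 10 to 30 mV for several microamps through a few kilohms, but these largely cancel at the midpoint of the forward and return peaks.

Each compound should show two single, essentially reversible one-electron reductions resembling those of C60, displaced about 100 mV negative. Against ferrocene, rough half-wave potentials are −1.0 and −1.4 V for C60 and −1.1 and −1.5 V for the derivatives, with no splitting expected. C60 will rank as the strongest acceptor, with the three derivatives slightly weaker and effectively tied.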